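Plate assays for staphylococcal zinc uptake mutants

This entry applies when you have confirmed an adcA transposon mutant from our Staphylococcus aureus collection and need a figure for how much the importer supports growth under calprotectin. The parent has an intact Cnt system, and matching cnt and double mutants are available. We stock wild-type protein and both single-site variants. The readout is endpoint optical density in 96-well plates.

1. **Take your figure from wild-type protein.** The zinc-only variant can produce an adcA defect that native calprotectin does not, probably because the metals it leaves unbound hamper zinc capture through Cnt.
2. **Use 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added zinc and manganese.** Extra manganese might distort the result as the variant does.
3. **Cover parent responses from unaffected to strongly inhibited.** A single dose can miss a defect.
4. **Subtract blanks and calculate R = treated density/untreated density.** This corrects for each strain's baseline growth. Record 1 − R(mutant)/R(parent) by dose and protein, since each protein creates its own metal environment.
5. **Follow a null result with the cnt and double mutants.** A double mutant weaker than both singles indicates overlap.
6. **With spare protein, compare both variants at equal concentration.** Their nominal zinc capacities match, so a defect confined to the zinc-only form implicates unbound metals. That explanation remains unproven, and the effect's size needs checking in your strain.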